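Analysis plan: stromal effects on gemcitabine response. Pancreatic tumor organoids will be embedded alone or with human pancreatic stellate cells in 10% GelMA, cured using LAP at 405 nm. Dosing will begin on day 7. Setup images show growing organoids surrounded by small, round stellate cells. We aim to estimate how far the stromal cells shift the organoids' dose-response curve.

Stromal survival must be established before curves are compared. Even mild LAP photocuring can kill stellate cells while organoids grow, so an absent shift could simply reflect dead stroma.

Immediately before harvest, stellate cells will receive 5 mM neutralized N-acetylcysteine for two hours at 37 °C, followed by three PBS washes, because leftover antioxidant can impede gelation. Since rescue is incomplete, spare gels made with and without pretreatment will undergo live/dead staining on day 7. We will estimate the co-culture to monoculture IC50 ratio only for batches with living, interconnected stroma.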